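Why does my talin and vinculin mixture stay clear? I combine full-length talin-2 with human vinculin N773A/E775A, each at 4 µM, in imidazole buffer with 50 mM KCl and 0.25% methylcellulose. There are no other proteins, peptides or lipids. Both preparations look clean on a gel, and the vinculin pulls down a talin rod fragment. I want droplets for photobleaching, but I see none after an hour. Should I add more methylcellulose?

Droplets form when vinculin is open enough to engage autoinhibited talin and link it into a network. Two contacts hold vinculin's head to its tail, and N773A/E775A weakens only one, so it can pass your pull-down yet fail to condense talin. Before adding crowder, introduce K944Q, R945Q and K1061Q into your existing full-length mutant to disrupt the other contact. Then repeat the same mixture with this fivefold mutant. The isolated talin-binding D1 domain is no shortcut, as it gives no droplets either. This requirement is established for low-salt, crowded buffers like yours.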